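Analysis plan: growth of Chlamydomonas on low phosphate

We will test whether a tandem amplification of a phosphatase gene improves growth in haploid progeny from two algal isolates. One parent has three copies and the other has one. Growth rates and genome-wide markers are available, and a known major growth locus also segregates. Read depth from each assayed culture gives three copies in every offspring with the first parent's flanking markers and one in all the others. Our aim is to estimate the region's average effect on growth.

A marker scan can miss a dosage effect when an array changes size during a cross or subsequent culture, leaving offspring with a parent's markers but a different number of copies. Here the assayed cultures all have their parental counts. The fraction of the parental contrast retained is (3 − 1)/(3 − 1) = 1, so the markers capture dosage fully and we will use the ordinary scan.

We will remove unreliable markers, regress growth rate on parental allele across the genome, and set a 5% genome-wide threshold from 1,000 permutations. We will then include the known major locus as a covariate, recalculating the threshold by permuting within its genotype classes.

At the phosphatase locus, we will report the adjusted difference between haplotypes with its 95% confidence interval. Power calculations need no allowance for copy loss. We will call the average effect small only if the interval excludes a biologically meaningful difference. Any association will be attributed to the region, since the amplification and nearby variants are inherited together.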